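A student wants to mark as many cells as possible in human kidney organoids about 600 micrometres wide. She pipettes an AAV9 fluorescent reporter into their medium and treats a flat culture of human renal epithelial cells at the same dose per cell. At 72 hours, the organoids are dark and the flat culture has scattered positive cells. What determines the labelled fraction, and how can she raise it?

A cell scores positive only if vector reaches it, delivers a genome to its nucleus and yields detectable reporter in time. With each probability conditional on the preceding event:

Labelled fraction = P(access) × P(delivery) × P(detection).

A dark organoid reveals only that the product is small. Cutting it up would improve access, but access is already near one in the monolayer, which also failed. Another term must therefore be low.

To isolate the capsid's contribution, hold cassette, dose and time constant and vary the serotype. AAV6 is the first candidate, because it can label nearly all of a renal epithelial monolayer, where AAV2 may reach roughly a tenth and AAV9 fewer. Receptor use might explain this, but that is untested.

The procedure follows. Count cells in spare cultures, then give each of the three capsids in this amount:

Volume (mL) = cells × 100,000 vector genomes (vg) per cell ÷ titre (vg/mL).

At 72 hours, measure positive live single cells against an untransduced control. Section organoids too, since monolayer coverage cannot establish access to the core.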